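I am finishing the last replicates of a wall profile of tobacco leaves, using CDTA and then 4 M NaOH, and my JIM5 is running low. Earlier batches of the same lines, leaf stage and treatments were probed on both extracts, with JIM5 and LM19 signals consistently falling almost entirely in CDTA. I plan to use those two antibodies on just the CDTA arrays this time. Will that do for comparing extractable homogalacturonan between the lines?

A hasty verdict that every antibody needs both extracts would cost you replicates while adding almost no information. Your plan is sound.

Probing only CDTA misleads when much of the pectin stays in the wall until the alkali step. That happens in spikemosses, where even JIM5 belongs on the NaOH extract, and it is worth checking in any untested tissue. You have already probed both extracts of this material under these treatments. Because LM19 also found very little in NaOH, the weak JIM5 signal there is unlikely to conceal a pool of de-esterified homogalacturonan.

Go ahead and print the CDTA extracts in dilution series representing equal starting wall mass. Probe with JIM5 and LM19, include a control without primary antibody, and carry a common reference extract across arrays. Subtract background and compare the lines on unsaturated spots, one antibody at a time.

Report the results as relative epitope signals in the CDTA extract. Revisit the allocation if you change the species, tissue, treatment or extraction procedure.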